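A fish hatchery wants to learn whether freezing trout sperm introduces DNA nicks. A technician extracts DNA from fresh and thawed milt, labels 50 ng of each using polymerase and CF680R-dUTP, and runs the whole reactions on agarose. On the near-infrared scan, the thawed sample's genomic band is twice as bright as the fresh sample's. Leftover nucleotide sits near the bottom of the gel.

Question 1: Does this establish that incorporation doubled?

Answer: No. Fluorescent impurities in the dye stock can share the DNA's position. Similar background in both lanes would conceal a larger increase.

Question 2: What should the technician change?

Answer: She should label again and remove the impurities with P30 gel-filtration spin columns before loading, then compare equal amounts of recovered DNA.

Question 3: How will she know it worked?

Answer: Identically purified no-DNA and no-polymerase reactions, given just as much dye, should leave that position virtually empty. If they do not, another cleanup is needed.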